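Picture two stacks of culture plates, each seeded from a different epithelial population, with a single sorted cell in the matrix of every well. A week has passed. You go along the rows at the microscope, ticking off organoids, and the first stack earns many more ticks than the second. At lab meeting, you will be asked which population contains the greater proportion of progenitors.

Before you answer, think about what earns a tick. The cell has to produce a clone, and that clone has to become big enough to catch your eye. Progenitors with modest output pass the first test and fail the second. With mammary luminal cells, expect to overlook roughly half, which is enough to invent a difference between equally frequent progenitors. That figure comes from limited evidence, so measure the loss in your own system.

How do you do that? Dissociate every well separately, especially remembering those you left unticked, and transfer each to a secondary colony assay. Use the whole harvest when you saw little or nothing, and a measured portion when you saw a large organoid. About a week later, count epithelial colonies.

Now take two numbers to your meeting. The proportion of assayed wells that gave colonies is the frequency. Colonies divided by the portion plated is each clone's output, for which you show the median and distribution. If all you have is ticks, call your result visible organoid formation.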